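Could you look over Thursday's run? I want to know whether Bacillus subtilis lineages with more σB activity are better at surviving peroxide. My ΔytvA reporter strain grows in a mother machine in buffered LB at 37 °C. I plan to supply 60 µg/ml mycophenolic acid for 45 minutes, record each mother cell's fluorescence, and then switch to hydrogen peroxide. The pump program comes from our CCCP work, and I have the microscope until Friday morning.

Move the peroxide to about seven hours after mycophenolic acid reaches the cells. CCCP gives a transient response, half-maximal in about 20 minutes, but your drug needs roughly three hours to get halfway and then stays high. At 45 minutes you would mostly be ranking baseline noise. Average each lineage's last five frames before peroxide arrives, subtract its pre-stress baseline, and relate that score to survival. Seven hours is an extrapolation, so first run the drug alone for at least ten hours and confirm that your scoring window lies on the plateau.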